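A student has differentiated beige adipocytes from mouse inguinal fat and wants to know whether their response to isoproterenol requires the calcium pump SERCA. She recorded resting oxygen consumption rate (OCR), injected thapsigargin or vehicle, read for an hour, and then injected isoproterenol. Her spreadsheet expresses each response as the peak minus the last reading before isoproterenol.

**1. Would a smaller response in her treated wells show that SERCA is required?**

It would not. Thapsigargin can lift resting OCR without moving the stimulated peak, and her subtraction counts that entire lift as inhibition. Imagine that all wells start at 80 and peak at 240, but treated wells climb to 120 before stimulation. She would report 25% inhibition although both groups finish at the same rate.

**2. What should she calculate?**

She should plot the full traces and extract OCR before the drug (B), after the drug (D), and at the peak (P). She then compares D − B, P − D, and P − B between groups. Using group means, she calculates:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

The imagined numbers give zero.

**3. Which outcome would support dependence?**

P − B must fall, with toxicity excluded. If only P − D falls, the raised baseline explains the difference. Because a respiratory ceiling or compensation could leave the peak unchanged, she should also check headroom with FCCP in parallel wells and confirm with SERCA2 knockdown and calcium chelation.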